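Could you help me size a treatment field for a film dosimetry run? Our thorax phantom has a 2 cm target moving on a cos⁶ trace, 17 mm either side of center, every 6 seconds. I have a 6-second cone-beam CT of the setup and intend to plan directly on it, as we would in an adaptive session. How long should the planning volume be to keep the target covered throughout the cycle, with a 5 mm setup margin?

Normally you would expand the visible contour by 5 mm, but here that would leave inhale underdosed. Your scan catches inhale from too few directions. A 2 cm target's outline holds through 10 mm amplitude, then abruptly falls to about 1.2 times its static volume by 15 mm. Expect roughly 5 cc of a true 15 cc.

Build the envelope from a 4DCT maximum intensity projection or a 60-second scan instead. Check that its length approaches diameter plus travel, 20 + 34 = 54 mm. Then add your margins, giving 64 mm centered on mid-travel.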